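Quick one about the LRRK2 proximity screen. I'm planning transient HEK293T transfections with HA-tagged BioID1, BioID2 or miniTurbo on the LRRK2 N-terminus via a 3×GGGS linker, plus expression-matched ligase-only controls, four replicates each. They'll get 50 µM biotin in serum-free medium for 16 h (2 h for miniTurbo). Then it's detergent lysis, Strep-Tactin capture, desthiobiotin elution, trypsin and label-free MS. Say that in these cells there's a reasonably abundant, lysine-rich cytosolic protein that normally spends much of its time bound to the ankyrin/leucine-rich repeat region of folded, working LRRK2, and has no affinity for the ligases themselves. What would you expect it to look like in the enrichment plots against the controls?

Your protein has the main things proximity labelling needs: long residence on the bait, plenty of lysines and enough abundance for MS. The ankyrin and leucine-rich repeats lie in the N-terminal half of LRRK2. The armadillo domain separates them from your ligase, but with a flexible linker, a mobile N-terminus and a labelling radius of roughly 10 nm, I'd expect the partner to be within reach.

The first thing I'd weigh is whether the fusion spoils LRRK2 folding or activity. To lose this partner, most of the bait would have to misfold or have its repeat region obstructed. That is unlikely, because LRRK2 generally tolerates N-terminal tags as large as GFP, and these ligases are of similar size and far along the chain from the kinase domain. A misfolded minority would add chaperones to your list without erasing labelling by the folded majority. A Rab10 phospho-Thr73 blot would confirm activity if you want that documented.

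The other consideration is recovery. Desthiobiotin competes less well than biotin, so heavily biotinylated proteins may elute incompletely. Strep-Tactin holds biotin less tightly than streptavidin does, though, and an abundant partner needs only partial recovery to be quantified. This should mainly cost intensity in both bait and control. Boiling a little of the spent resin in your first preparation will show whether you need excess biotin or on-bead digestion.

I'd expect the protein on the LRRK2-enriched side of the volcano plot, with a clear positive fold change and good significance, probably with all three ligases. It will probably appear in the controls too, since free ligase labels abundant cytosolic proteins by chance, so expect a ratio of perhaps severalfold, as a rough guess, rather than an all-or-nothing hit. The size will vary between ligases, and LRRK2 itself should be among the most enriched points.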